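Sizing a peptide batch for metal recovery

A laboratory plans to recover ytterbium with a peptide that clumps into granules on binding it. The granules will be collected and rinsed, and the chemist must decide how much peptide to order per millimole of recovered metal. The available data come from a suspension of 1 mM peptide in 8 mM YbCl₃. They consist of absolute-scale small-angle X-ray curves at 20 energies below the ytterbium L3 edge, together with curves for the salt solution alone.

The usual approach is to subtract the blank and fit a homogeneous peptide–metal sphere, which treats every ion in a granule as bound. Granules can also accumulate salt, which survives subtraction but is lost on rinsing. Capacity may thus come out about ten times too high, and the order ten times too small. Adding charge-balancing chloride to the complex does not help, because all the metal still belongs to the peptide. The salt needs its own phase.

1. After subtraction, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at each q, using ytterbium's anomalous corrections f′ and f″. Confirm that I_R ≥ I_C²/I_S.

2. Describe spheres with lognormal radii containing intermixed peptide·Ybₓ, peptide-free YbCl₃ and water, at volume fractions φ₁, φ₂ and 1 − φ₁ − φ₂.

3. Calculate nᵢ = φᵢdᵢN_A/Mᵢ from each solute's mass density and formula mass, converting to Å⁻³. With Zᵢ electrons per formula, the contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³). The metal density is n_Yb = xn₁ + n₂.

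4. Fit I_S = Δρ²P, I_C = Δρ·n_Yb·P and I_R = n_Yb²P simultaneously. Here P = rₑ²N⟨V²F²⟩, with classical electron radius rₑ, particle concentration N, sphere volume V and normalized amplitude F. Vary x, N, both densities, both fractions, mean radius and distribution width.

5. Step through x, refitting everything else and recording chi-squared. Scattering alone cannot uniquely apportion the metal, so keep densities and fractions plausible and state how their bounds affect x.

6. Verify that x times the aggregated peptide concentration does not exceed the 8 mM supplied. A value slightly above the pocket count is reasonable, since spare carboxylates can bind ions.

7. Pellet, wash and redisperse the granules, then measure metal by ICP-OES and peptide by ultraviolet absorbance. Favor this ratio if x is loosely determined. The check matters because the model has narrow experimental support and scattering emphasizes larger granules.

Each millimole of ytterbium requires at least 1/x millimoles of aggregated peptide. Never base the order on n_Yb/n₁, which includes the salt.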